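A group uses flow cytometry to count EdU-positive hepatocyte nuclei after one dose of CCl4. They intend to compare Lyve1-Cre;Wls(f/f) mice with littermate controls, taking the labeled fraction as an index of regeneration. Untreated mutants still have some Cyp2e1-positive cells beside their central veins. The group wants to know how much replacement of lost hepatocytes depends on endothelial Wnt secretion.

Cyp2e1 activates CCl4, hepatocytes die, and survivors replicate. Extra EdU labeling therefore depends on both damage and regenerative capacity. Prior endothelial Wls deletion can make damage undetectable despite residual Cyp2e1, so low labeling cannot establish poor regeneration.

Staining cannot supply the missing damage estimate, since other zonation mutants remain partly or fully susceptible. Damage must be measured in each genotype and matched.

It follows that deletion should come second. Using Cdh5-CreERT2, administer CCl4, then three daily tamoxifen doses. Compare EdU fractions only after day 2 ALT/AST and histology show injury similar to that in identically treated Cre-only controls.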